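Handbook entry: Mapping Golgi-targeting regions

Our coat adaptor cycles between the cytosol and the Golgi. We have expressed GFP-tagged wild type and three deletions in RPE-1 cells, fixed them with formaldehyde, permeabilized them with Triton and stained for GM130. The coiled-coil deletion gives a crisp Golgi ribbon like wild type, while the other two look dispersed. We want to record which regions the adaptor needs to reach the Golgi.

This adaptor has a soluble pool, and the cells were treated with detergent. Processing can wash out soluble protein and leave a small bound remnant looking like normal targeting. It can also erase real targeting. The dispersed deletions therefore do not validate the assay, and all four constructs need measuring live.

1. Express the constructs at comparable, near-endogenous levels, because excess protein can saturate binding sites.
2. Apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes. This marks the Golgi independently.
3. Take live confocal images at 37°C. Capture dim cytosol without saturating the Golgi, since both enter the calculation.
4. Mask the Golgi from the marker alone, so the construct cannot define its own target. Start at the image mean plus five standard deviations, and outline cells using the GFP channel mean. Inspect, adjust and apply one rule throughout.
5. Subtract background and calculate percent targeted = 100 × summed GFP inside the mask / summed whole-cell GFP. This is the decisive step, because it counts the unbound protein. Measure 20–30 cells per construct across independent transfections.
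6. Compare with wild type, whose share may be small, and with free GFP, which shows what overlapping cytosol contributes. A low value does not prove zero binding.
7. Score Golgi structure and secretion with the endogenous adaptor inactivated, so that it cannot cover a defect. Crude membrane pelleting is no substitute, since poorly targeted mutants can still pellet.

Evidence on these processing errors is mixed, so compare each construct live and after staining. Until then, record: "The coiled-coil deletion is detectable at the Golgi after fixation; whether the domain is required for efficient targeting remains unresolved." Treat the dispersed deletions as unresolved too.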